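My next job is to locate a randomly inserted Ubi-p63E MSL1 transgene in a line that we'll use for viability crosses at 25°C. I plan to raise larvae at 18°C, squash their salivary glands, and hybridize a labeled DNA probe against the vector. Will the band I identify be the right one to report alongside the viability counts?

I'd pause if I were staining for MSL1 protein and using that pattern to explain survival. Adult msl-1-null females expressing MSL1 and MSL2-FLAG from Ubi-p63E at 86Fb carry more of each at 18°C than at 25°C, so I couldn't take equal doses for granted. But my probe detects DNA, and the insertion sits at the same place however much protein it makes. No blot is needed. I'll grow the larvae cool for good chromosomes, read the band in several nuclei, and report that position for the line.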